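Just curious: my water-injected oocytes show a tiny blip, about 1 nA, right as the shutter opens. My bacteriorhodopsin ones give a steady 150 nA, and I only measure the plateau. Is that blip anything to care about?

No, it's nothing to worry about. At 1 nA it is under 1% of your bacteriorhodopsin signal, and because it is over before the plateau, it doesn't enter your measurement at all. There's no need to subtract it.

A blip like that is usually electrical or mechanical pickup from the shutter, or a small photoelectric effect from light hitting a silver/silver chloride wire. If you'd like to know which, fire the shutter with the lamp off. If the blip remains, it comes from the shutter, and grounding the housing or mounting it off the rig usually helps. If it vanishes, it comes from the light, and shading the wires should reduce it.

It would only matter if you later studied the fast transient at light onset, or mutants giving just a few nanoamps. In that case, average some sweeps from water-injected oocytes under the same illumination and subtract them. For now, save one of those traces, as it makes a good negative control for a figure, and carry on as you are.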